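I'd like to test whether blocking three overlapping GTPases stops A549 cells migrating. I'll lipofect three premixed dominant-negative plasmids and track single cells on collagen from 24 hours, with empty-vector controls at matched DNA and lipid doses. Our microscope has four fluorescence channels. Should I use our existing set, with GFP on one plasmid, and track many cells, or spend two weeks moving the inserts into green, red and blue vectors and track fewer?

The usual worry is that transfection itself slows cells, but your matched controls account for that. What matters more is that the first option assigns cells to a class without observing what defines it. Wherever a method's reach is presumed complete, the cases it misses get misfiled and distort the comparison. Small tracer injections in developing mouse cortex, for instance, miss the earliest-born neurons, and classing those by default can reverse the apparent birth order of two cell types.

You would be filing every green cell as triply blocked. Some will lack an inhibitor, and the spared GTPase could keep them moving. You might then decide that migration hardly needs this family, and tracking more cells would only make you surer of the mistake.

Take the second option. Although lipofected A549 cells can hold thousands of plasmid copies, only about half of those expressing anything detectably express all three plasmids. We don't know why, and more DNA won't close the gap. Use single-plasmid wells to correct bleed-through, and set each colour's threshold on wells given only the other two plasmids. Score colours when tracking starts, keep partial cells as a separate group, and judge the triple block only from cells above all three thresholds.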